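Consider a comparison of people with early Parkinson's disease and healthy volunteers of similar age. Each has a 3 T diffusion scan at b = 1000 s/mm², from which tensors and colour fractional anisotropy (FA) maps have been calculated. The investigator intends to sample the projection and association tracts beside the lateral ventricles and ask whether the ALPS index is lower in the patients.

Even a pure blue or green voxel with normal FA may contain left–right crossing fibres. They inflate Dxx, and hence the index, possibly by as much as a disease effect and unequally between groups.

To expose them, divide the middle tensor eigenvalue by the smallest, and black out the colour map wherever λ2/λ3 exceeds about 1.8. Verify this empirical cutoff against known crossings in pilot scans. Blinded to diagnosis, place every region entirely within surviving tissue. Report conventional placement alongside, since masking can also discard real perivascular signal.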